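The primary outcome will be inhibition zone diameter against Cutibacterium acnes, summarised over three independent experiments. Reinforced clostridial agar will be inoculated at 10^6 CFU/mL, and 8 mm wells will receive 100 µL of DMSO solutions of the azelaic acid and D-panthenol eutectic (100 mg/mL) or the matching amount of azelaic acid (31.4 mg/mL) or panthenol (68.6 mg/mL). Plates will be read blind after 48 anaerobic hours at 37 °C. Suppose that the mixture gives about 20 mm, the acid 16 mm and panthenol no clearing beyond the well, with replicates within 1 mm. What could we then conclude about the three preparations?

My first question is whether 100 µL of DMSO could clear the lawn itself. The panthenol well contains nearly as much and clears nothing. Does the solvent really cancel, though? I estimate roughly 97% DMSO by volume for the acid, 94% for panthenol and 91% for the mixture. Those differences are small, and the largest zone has the least solvent, so DMSO is an implausible explanation.

Both active wells contain a nominal 3.14 mg of acid, and the 4 mm difference comfortably exceeds the scatter. However, zones reflect delivery through agar as well as susceptibility. The edge has moved only 2 mm, which better solubility or a subinhibitory contribution from panthenol could plausibly achieve. Dissolution in DMSO should also largely disperse the eutectic's hydrogen-bonded structure.

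I would conclude that azelaic acid inhibits C. acnes, panthenol alone shows no detectable inhibition at this dose, and the mixture gives a reproducibly larger zone than the same amount of acid. That is a real improvement in this assay, although it does not establish synergy or a benefit of eutectic formation. Those further claims would need, respectively, a checkerboard assay and a well containing the two ingredients simply dissolved together.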